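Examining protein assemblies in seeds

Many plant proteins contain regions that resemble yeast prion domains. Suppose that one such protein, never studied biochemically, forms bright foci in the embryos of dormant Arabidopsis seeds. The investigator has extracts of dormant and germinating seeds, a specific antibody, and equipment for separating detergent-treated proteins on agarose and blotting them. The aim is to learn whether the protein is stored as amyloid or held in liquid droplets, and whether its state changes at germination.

Amyloids differ in how they respond to hot SDS. Familiar yeast prions dissolve, but others partly survive, and some migrate into agarose only after boiling. Insisting on a smear that disappears with heat could therefore exclude a particularly stable seed amyloid. Each extract must be examined with and without boiling, and a polymer smear under either treatment counts as evidence.

Begin by removing debris at low speed, such as 1,600 g for 10 minutes, so that large aggregates remain suspended. Add glycerol-containing Tris-acetate-EDTA buffer to reach 1% SDS and 50 mm DTT, where the DTT concentration is millimolar. Divide the mixture, and incubate one half at room temperature and the other in boiling water for about 7 minutes. Load the halves in neighboring lanes of a 1.8% agarose gel with 0.1% SDS, together with soluble and heat-sensitive amyloid standards. Keep the wells attached during transfer.

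First establish that boiling dissolved the amyloid standard. Then interpret each pair. A smear lost on heating suggests conventional amyloid. A smear that remains suggests heat-resistant amyloid, as does one that appears only after heating, even when its partner lane is empty. Monomer alone in both lanes means that no amyloid was detected at that seed stage, an outcome compatible with either soluble protein or liquid droplets. When neither lane contains migrating protein, examine abundance, losses in the spin and transfer before concluding anything.

The resistant patterns are known qualitatively from a single yeast Sup35 ortholog, and their prevalence in plants is unknown. Heat probably breaks large assemblies into mobile pieces, although this is unproven. Support a positive by testing whether the foci stain with thioflavin T and withstand 10 minutes in 10% 1,6-hexanediol with a permeabilizing agent. Both tests matter, because gel-like condensates can also resist hexanediol.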